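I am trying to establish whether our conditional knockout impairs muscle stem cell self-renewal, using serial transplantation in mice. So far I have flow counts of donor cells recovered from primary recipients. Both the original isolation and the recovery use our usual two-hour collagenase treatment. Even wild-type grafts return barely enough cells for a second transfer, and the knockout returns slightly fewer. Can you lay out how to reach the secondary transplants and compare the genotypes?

Change the isolation before pooling more recipients. Digestion activates p38 and JNK, reducing the cells' ability to survive and engraft, and your design imposes that injury twice. A knockout that merely tolerates digestion badly could look defective in self-renewal.

For both genotypes and both transfers, inhibit the two kinases from harvest and allow only about 40 minutes in enzyme. The working dose is 10 µM SB202190 plus 2.5 µM SP600125, freshly diluted from DMSO stocks.

1. Place each muscle directly in HBSS with 0.2% BSA, antibiotics and a tenth of the dose.
2. Chop it in collagenase A (2 mg/mL), dispase II (3 mg/mL), DNase I (10 µg/mL), CaCl₂ (0.4 mM) and MgCl₂ (5 mM), with the full dose.
3. Warm to 37 °C and swirl at 10-minute intervals.
4. At 20 minutes, decant the suspension above the settled tissue into ice-cold, fully dosed HBSS/BSA. Give the tissue a final 20 minutes in fresh mix.
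5. Pool, strain at 40 µm and pellet for 10 minutes at 300 × g.
6. Remove red cells with a fully dosed 10-minute lysis, then wash with a tenth of the dose.
7. Label for 45 minutes on ice and sort live, lineage-negative, SCA1-negative, CD34-positive, α7-integrin-positive cells, adding your donor marker at recovery. Keep the full dose through labelling, sorting and collection.
8. Inject equal live cell numbers, and compare donor stem cells recovered per cell injected at each round.

First confirm on spare muscle that phospho-HSP27 and phospho-c-JUN are lower than with DMSO alone. Do not judge by Fos, which rises regardless. Evidence for the engraftment gain is still slim, so pilot your recovery before setting group sizes. If your gene acts in either kinase pathway, the drugs could mask its effect, and you will also need untreated preparations of both genotypes.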